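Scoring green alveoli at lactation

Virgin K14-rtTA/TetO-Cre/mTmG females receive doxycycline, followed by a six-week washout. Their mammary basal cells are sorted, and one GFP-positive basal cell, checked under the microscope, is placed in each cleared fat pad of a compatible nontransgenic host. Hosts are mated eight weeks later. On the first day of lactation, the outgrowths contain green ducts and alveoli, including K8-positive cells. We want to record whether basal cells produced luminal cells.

1. Score green luminal cells in the outgrowth as descendants of the grafted basal cell. In intact glands, this driver can label luminal cells during pregnancy without doxycycline, so small clones must exceed a stage-matched, never-induced background. Here the sole founder was already green and the host has no reporter. Later Cre activity has nothing new to label, so that control is unnecessary.
2. Confirm cell identity with K8 and K14 staining in confocal sections. Membrane GFP from a thin basal cell can otherwise appear to belong to its luminal neighbor.
3. File the sort record and founder check with each outgrowth, because the conclusion depends on having grafted one basal cell.
4. Examine both ducts and alveoli, and report outgrowths with both green layers relative to total outgrowths and total pads injected. Many single cells fail to engraft, so the two denominators answer different questions.
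5. Conclude that basal cells generated luminal cells after transplantation. Keep that qualification, since grafting can draw out a potential that cells do not use in an undisturbed gland.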